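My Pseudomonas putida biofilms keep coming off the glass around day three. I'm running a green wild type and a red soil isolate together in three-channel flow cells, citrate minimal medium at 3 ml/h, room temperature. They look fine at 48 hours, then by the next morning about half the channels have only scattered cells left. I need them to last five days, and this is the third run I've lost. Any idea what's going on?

My best bet is starvation-triggered dispersal. P. putida can let go within minutes when carbon runs out or flow stops, and by day three the biofilm, plus any growth in the inlet tubing, may be exhausting the citrate. Overnight bubbles come next, especially with only half the channels affected.

Take a time-lapse from 48 hours and weigh each channel's effluent. Cells swimming out of colonies indicate dispersal, suddenly swept strips indicate bubbles, and low volume means stalled flow.

Next run, fit fresh pump and inlet tubing, use bubble traps, keep the medium at room temperature and avoid pump stops. Compare your usual citrate with double from 36 hours, including single-strain channels to see whether one partner triggers the loss.

If dispersal persists, a lapG mutant resists it, though its biofilm structure will differ.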